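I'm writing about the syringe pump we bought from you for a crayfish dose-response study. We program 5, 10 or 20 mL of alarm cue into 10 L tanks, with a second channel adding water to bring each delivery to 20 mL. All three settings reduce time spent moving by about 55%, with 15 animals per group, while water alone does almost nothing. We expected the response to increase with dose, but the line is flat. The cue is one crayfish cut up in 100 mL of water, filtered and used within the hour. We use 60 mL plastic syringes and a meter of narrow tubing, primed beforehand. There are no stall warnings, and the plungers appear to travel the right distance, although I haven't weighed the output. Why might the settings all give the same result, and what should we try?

Most likely, your lowest dose already produces the maximum response. Even 5 mL puts a twentieth of a crayfish's extract into 10 L, and northern crayfish can respond fully to 20 mL of a stock like yours diluted a hundredfold. Your doses span only fourfold, whereas chemosensory responses often change over orders of magnitude. A delivery fault is less likely, given the correct plunger travel.

1. Check the pump first by weighing water from each channel at the tubing outlet. The cue channel should give 5, 10 and 20 g, and the water channel 15, 10 and 0 g. If readings are off by more than a few percent, check the syringe diameter setting, trapped air and fittings.
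2. If the weights are right, make tenfold serial dilutions from full strength to 1:10,000 and deliver 20 mL each time. Pilot five or six animals per level, plus water controls.
3. Prepare each day's series from one stock, ideally pooled from several donors, and randomize dose order within your usual hour. To save animals and avoid daily donor variation, pool cut-site rinse from about three donors once and freeze daily aliquots at minus 20°C for up to a month. Frozen cue doesn't work everywhere, so first compare it with fresh cue and water at your weakest effective dilution.
4. Use separate syringes and tubing for each concentration, and rinse tanks thoroughly, because traces of strong cue could swamp the weakest doses.

Then place four or five doses across the range where the response falls away, using your full group size. If 1:10,000 still gives 55%, dilute further. Scoring recovery time in your existing videos may also separate doses that suppress movement equally at first.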